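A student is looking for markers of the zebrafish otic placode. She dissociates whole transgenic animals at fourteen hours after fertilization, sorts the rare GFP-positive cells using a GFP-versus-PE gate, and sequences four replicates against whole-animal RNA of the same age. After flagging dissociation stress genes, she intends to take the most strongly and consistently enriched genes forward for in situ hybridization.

**Question 1. When can digestive genes crowd the top of a ranking like this?**

They can do so when the dissociated animals have differentiated digestive organs, as five-day larvae do. Autofluorescent or weakly reporter-positive cells from those organs may be collected with the targets. Their very abundant, exclusive transcripts, particularly pancreatic enzymes, can then push true markers far down the list.

**Question 2. Does that cause exist in her material?**

It does not. At fourteen hours, the embryos are still forming somites and have no differentiated exocrine pancreas. There are no enzyme-rich digestive cells to collect. She therefore has no reason to remove viscera, run a trypsin qPCR pilot, or expect her markers to be buried beneath pancreatic genes.

**Question 3. How should she proceed?**

She should carry out her plan. She can rank by enrichment, require agreement among replicates, confirm that familiar otic genes are enriched, and choose candidates from the top. In situ hybridization in embryos of the same stage will then show, as usual, which ones are specific to the placode.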